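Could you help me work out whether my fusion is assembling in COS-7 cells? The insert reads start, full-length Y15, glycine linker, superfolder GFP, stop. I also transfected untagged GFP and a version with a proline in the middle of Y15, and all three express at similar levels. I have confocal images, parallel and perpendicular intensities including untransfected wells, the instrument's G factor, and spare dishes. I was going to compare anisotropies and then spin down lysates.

Your plan is sound. Y15 can assemble poorly when it forms the extreme C-terminus, which calls for moving it or adding HA behind it. Yours is already at the N-terminus, so use the construct as it stands.

1. Average the untransfected wells separately for the two polarization channels, and subtract each background from the corresponding sample readings.
2. For every well, calculate r = (I∥ − G·I⊥)/(I∥ + 2G·I⊥), using the corrected parallel and perpendicular intensities and your G factor.
3. Compare the three constructs across independent transfections. Neighboring fluorophores exchange energy and depolarize the emission, so expect an assembling fusion to give around half the untagged value. The proline version should stay near the untagged one, because its β-strand is disrupted. Your similar expression levels make this a fair comparison.
4. Score puncta using identical display settings and thresholds. A strictly monomeric cargo can cluster without visible spots, but superfolder GFP normally gives them, probably helped by its weak dimerization. Include the nucleus, where most of these granules form.
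5. Lyse the spare dishes under identical conditions, save some total lysate, and centrifuge the rest. Blot equivalent proportions of supernatant and pellet for GFP, then divide the pellet signal by the sum of the two. Expect very roughly half or more of a working fusion to sediment, with both controls remaining mostly soluble.

If the intact tag alone gives lower anisotropy, puncta and a substantial pellet, you can report that Y15 drives assembly of your fusion. Should you later photobleach the granules, little recovery would be normal, since they are solid-like. You can begin the calculation today with the readings you already have.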